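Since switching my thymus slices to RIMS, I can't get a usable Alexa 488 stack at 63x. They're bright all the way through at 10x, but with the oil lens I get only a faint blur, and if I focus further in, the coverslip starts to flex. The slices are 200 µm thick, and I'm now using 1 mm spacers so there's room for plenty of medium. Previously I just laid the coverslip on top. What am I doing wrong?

Your spacer is almost certainly too deep. The slice can sit 800 µm from the coverslip, within reach of the 10x, but a 63x oil lens typically has only 140 to 190 µm of working distance. The flexing is the lens hitting the glass, so stop focusing in.

1. Remount with a spacer of about 200 to 250 µm, with the slice directly against a No. 1.5 coverslip.
2. Alternatively, on an inverted scope, use a glass-bottomed dish and gently weight the slice.
3. For the full thickness, mount between two coverslips and image both sides, or borrow a longer-reaching glycerol or silicone objective.

If it's then sharp but dim, the iohexol in RIMS may be quenching the 488, so try Alexa 647 or a medium with less iohexol, such as OPTIClear.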